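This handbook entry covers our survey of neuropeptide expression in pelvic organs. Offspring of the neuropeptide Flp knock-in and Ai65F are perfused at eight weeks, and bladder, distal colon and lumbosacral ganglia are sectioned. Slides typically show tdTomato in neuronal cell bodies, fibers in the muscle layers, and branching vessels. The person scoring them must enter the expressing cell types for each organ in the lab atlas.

1. Section the same three tissues from mice carrying only Ai65F before scoring anything. The reporter can label bladder and gut vessels without Flp, and clean ganglia cannot vouch for other organs.

2. Match reporter copy number, staining and exposure, so that differences can be assigned to the driver.

3. Mark red vessels as probable background until controls are read. Seeing them in more experimental mice does not help, because background also repeats. Support for this default is limited, so follow up vessels that are clean in matched controls.

4. Omit labeling found in both genotypes, deciding separately for nerves and vessels. An omitted cell type may still express the gene, but needs independent confirmation, such as in situ hybridization.

5. Reserve developmental explanations for Flp-dependent signal, since leak also produces red cells without adult transcript.

6. Measure transcripts in labeled and unlabeled cells from each tissue, then divide double-positive cells by all transcript-positive cells. Treat missing label as absent expression only where this sensitivity is high, because one cross can capture most expressing cells at one site and few at another.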